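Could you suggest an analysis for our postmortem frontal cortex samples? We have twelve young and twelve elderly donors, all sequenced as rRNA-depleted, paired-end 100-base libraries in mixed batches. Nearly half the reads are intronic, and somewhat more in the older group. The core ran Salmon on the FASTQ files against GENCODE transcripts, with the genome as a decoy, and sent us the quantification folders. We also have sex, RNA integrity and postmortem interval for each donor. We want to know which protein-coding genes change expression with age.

A standard gene-level analysis will do the job.

Intron-rich brain libraries need extra care when STAR or HISAT2 is used to discover junctions. Those aligners can split an unspliced read between two nearby repeat copies and invent an intron, and they do so several times more often after rRNA depletion than after poly(A) selection. Such junctions must be screened by flanking similarity and genomic copy number before assembly. Your reads, however, went through Salmon, which matches them to a fixed set of transcript sequences. It never splits a read across the genome to propose an intron, so you have no junction calls to screen.

1. Check each Salmon log for the inferred library type, mapping rate and number of assigned fragments. Modest mapping rates are expected with this much intronic RNA, and the decoy helps keep those reads from being assigned to transcripts.
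2. Import the results with tximport, summing to genes with a transcript-to-gene table from the same GENCODE release.
3. Build the dataset with DESeqDataSetFromTximport, which carries over the length corrections. Keep genes with at least ten counts in at least twelve samples.
4. Plot principal components of variance-stabilized counts. Look for outliers and batch effects, and check recorded sex against XIST and Y-linked genes.
5. Fit batch, sex, RNA integrity, postmortem interval and age group, centering and scaling the continuous variables. First confirm that no covariate nearly coincides with age.
6. Extract the elderly versus young contrast at a 5% false discovery rate, shrink the fold changes for ranking, and report the protein-coding genes.
7. Refit with intronic fraction added, to see which results depend on it.

Finally, look at neuronal and glial markers, since a change in bulk cortex can reflect cell proportions as well as regulation within cells.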